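When does a marker stop identifying a cell?

In mouse marrow grown with the factor FLT3L, the surface proteins used to sort one class of dendritic cells also select their precursors. The precursors swallow antigen avidly, so the dendritic cells get credit for more uptake than they perform.

In inflamed mouse skin, cells bearing a neutrophil marker can also show several macrophage markers and a macrophage-like nucleus, though they probably have another origin. The features agree, yet macrophages are overcounted. Both identifications fail because the sample holds cells that the rule was never tested against.

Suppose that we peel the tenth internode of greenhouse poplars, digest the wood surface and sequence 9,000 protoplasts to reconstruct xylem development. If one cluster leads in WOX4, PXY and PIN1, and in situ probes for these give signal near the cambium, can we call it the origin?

Here too, agreeing signs may all belong to a second population. Poplar ray parenchyma expresses these genes and, running through young xylem, also gives the expected in situ signal. Peeling removes most cambial initials, so rays may rank first. The damage exceeds a miscount, because an endpoint becomes the origin and its lineage runs backward. Results differ among labs, so test each dataset before assigning direction.

1. Laser-microdissect rays, vessels and fibers from the same internode, collecting three replicates each of about 1.6 square millimeters from 16-micrometer cryosections.
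2. Correlate every cluster with each reference across the transcriptome.
3. Count shared upregulated genes (adjusted P below 0.05, at least twofold), and assign identities where both measures agree.
4. Seek origins among the remaining clusters. If the WOX4-high cluster matches rays, draw development toward it.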